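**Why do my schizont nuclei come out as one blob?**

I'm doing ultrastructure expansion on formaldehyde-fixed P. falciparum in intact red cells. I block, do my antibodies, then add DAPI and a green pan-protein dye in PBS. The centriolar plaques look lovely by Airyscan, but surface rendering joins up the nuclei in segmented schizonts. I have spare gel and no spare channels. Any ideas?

**Best answer:** Change what you dilute the green dye in. On a fresh piece, use DyLight 488 NHS ester at 10 µg/mL in PBS plus 3% bovine serum albumin (BSA). Your lovely plaques are the protein-density pattern that plain PBS gives, blocked or not. Having BSA present during staining brings out the red cell, parasite and nuclear membranes instead. Take DAPI minus that channel, then render with an automatic threshold. This isn't widely validated, so look for nuclear rims alongside your PBS piece, and watch for fused, split or hollowed nuclei.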